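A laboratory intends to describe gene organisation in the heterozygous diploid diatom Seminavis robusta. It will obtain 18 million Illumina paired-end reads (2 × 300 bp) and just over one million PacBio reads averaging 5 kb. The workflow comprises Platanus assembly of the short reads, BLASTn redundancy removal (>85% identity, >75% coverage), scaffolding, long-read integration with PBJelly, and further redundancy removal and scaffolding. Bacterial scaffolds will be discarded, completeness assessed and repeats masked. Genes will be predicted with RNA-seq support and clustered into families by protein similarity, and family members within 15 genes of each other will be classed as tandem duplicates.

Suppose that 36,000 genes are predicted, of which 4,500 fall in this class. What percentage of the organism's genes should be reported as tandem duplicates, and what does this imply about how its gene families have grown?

We start with 4,500 divided by 36,000, which is 12.5%, and ask whether those neighbours are really separate loci. Conventional assemblers were built around haploid or inbred material and assume one sequence per locus. Our diatom has two, so divergent alleles could assemble separately and be scaffolded side by side.

Does our workflow rely on that assumption? Platanus was designed for heterozygous diploids and merges allelic branches. We then remove redundancy twice, including after long-read integration. Alleles typically differ by a few percent at most, comfortably inside the 85% identity threshold, and 5 kb reads help resolve local structure. Some pairs could survive at contig ends or within scaffolds, but to halve our estimate we would need over 1,100 false pairs that both escaped merging and landed close together. That seems unlikely. We can confirm it with the existing Illumina reads, since split alleles would show about half the normal depth.

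Could we be erring the other way? Nearly identical true copies can collapse during assembly or be removed as redundant. That would lose some of the youngest duplicates, but protein clustering also captures the older, diverged copies that assemble separately, and any such loss would only understate tandem duplication.

We should report about 12.5% of predicted genes as tandem duplicates, stating the 15-gene definition. Local duplication has therefore contributed substantially to gene family growth. The figure counts all array members, including founding copies, so it represents fewer than 4,500 duplication events and does not by itself make tandem duplication the dominant mechanism.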